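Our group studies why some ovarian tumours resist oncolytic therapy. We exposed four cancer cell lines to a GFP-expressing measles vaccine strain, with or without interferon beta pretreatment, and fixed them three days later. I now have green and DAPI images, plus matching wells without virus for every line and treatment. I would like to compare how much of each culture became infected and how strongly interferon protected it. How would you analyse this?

Detect syncytia from the arrangement of nuclei, independently of GFP, and present them together with green area and cell number. Measles virus fuses cells and then kills them. If dying syncytia lose GFP before detaching, your most susceptible line could look resistant, and its protection by interferon could be understated. The evidence for such loss comes from a mouse coronavirus in one cell line, so verify it in your cultures.

Begin by outlining the DAPI nuclei with size limits generous enough to retain aggregates. Combine adjacent nuclei, for example with CellProfiler's SplitOrMergeObjects, and accept groups above a chosen area or nuclear count.

Spend most of your effort calibrating that step. Trace some bright and dark syncytia manually, then find settings that capture them while returning almost nothing in equally confluent virus-free wells. Do this for each line, because some tumour cells naturally grow in tight islands. Inspect the interferon-only wells for clumping too.

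Next, set each line's GFP threshold from its virus-free wells. Record nuclei, green area, syncytium number and syncytium area per unit of imaged area. Area matters because several syncytia can become one.

To compare lines, calculate the share of nuclei covered by at least one of the two masks. Where nuclei are inseparable, switch the whole analysis to DAPI-positive area. For each infection measure, percent protection is 100 × (virus alone − virus with interferon) / (virus alone − virus-free), using that line's control means on the same plate.

Then lay one mask over the other and note the proportion of nonfluorescent syncytia in every condition. Real protection should reduce both green area and fusion while maintaining cell number. Flag heavily depleted wells, since neither mask accounts for detached cells.

Before repeating the experiment, track each line with GFP, brightfield and a death marker such as Annexin V. Schedule fixation at or slightly ahead of maximum fluorescence.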